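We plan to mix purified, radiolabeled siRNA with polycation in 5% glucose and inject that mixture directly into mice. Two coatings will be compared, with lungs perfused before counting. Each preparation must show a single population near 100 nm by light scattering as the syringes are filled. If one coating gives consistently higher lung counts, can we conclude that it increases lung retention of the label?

Best answer. Residual blood is the first thing most readers would query, but perfusion deals with that.

High lung counts from charge-bound particles can also reflect damage done during preparation. Desalting them into PBS on a column can create micron-scale clumps that lodge in capillaries, probably owing to the resin and to weakened charge repulsion. That requires the assembled particles to undergo the cleanup. Yours are made from already purified RNA, stay in glucose, and are sized as injected.

So yes, with matched doses and independent preparations, take the usual reading that the coating increases lung retention of the label, by a mechanism still to be established. Inject as planned, and compare percent injected dose per gram.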